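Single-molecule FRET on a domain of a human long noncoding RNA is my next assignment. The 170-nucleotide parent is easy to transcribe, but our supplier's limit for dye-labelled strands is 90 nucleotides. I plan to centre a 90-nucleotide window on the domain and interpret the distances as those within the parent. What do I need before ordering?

A wrongly paired strand could still give a tidy FRET peak. Without magnesium, mouse AS-Uchl1 inverted SINE B2 RNA loses its native core pairing when both ends lose 30 nucleotides, yet deeper 3′ cuts restore it. I can't assume that transfers, but anything similar would make my distances misleading. I'll compare imino NMR spectra, which track base pairs, of unlabelled window and parent under matched working conditions. Extra peaks or lost domain peaks mean checking for dimers, then moving one end at a time, even past further failures. I'll order a window that matches, confirming any redesign by NOESY.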